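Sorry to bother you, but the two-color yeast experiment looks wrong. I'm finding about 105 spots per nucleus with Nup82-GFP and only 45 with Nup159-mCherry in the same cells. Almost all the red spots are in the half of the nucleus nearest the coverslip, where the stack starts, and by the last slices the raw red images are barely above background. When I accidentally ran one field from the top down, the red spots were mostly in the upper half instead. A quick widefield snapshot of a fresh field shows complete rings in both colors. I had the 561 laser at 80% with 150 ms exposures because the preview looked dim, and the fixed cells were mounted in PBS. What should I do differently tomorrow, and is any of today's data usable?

You're bleaching the mCherry during the stack, which is why the red spots follow whichever end you image first. For tomorrow:

- Start around 10 to 20% laser power and 50 ms, adjusting until a test stack reconstructs well and fades by less than about 30%.
- Mount in a glycerol-based antifade suitable for fluorescent proteins.
- Focus in transmitted light, keep the stack tight, and acquire red before green.
- If it's too dim, add an anti-RFP nanobody carrying a photostable dye.

Today's GFP counts are probably usable, provided both nuclear halves look similar and the reversed field agrees. Don't use the red counts or colocalization percentages, although the earliest slices can show qualitative overlap.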